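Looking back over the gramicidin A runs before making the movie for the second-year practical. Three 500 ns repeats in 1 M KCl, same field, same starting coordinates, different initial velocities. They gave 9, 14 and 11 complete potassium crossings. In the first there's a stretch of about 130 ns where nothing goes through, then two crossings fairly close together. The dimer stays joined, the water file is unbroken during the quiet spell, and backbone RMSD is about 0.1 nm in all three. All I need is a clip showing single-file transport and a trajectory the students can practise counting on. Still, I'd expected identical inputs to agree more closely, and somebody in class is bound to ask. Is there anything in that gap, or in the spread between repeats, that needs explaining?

No, both are ordinary counting statistics. For the class:

1. Different initial velocities make the trajectories diverge rapidly, so each is an independent sample. Random crossings averaging 11.3 per run have a standard deviation of about 3.4, which comfortably covers 9, 14 and 11.

2. The mean wait is about 44 ns. Roughly 5% of waits should exceed 130 ns, so one or two such gaps among 34 crossings are expected, as are occasional close pairs.

Take the clip from any clean crossing, colouring a few channel waters individually to show that they keep their order. The first run would make a good counting exercise because the gap invites this discussion. Centre the channel beforehand and define a crossing as entering one mouth and leaving the other, so students don't count periodic jumps.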